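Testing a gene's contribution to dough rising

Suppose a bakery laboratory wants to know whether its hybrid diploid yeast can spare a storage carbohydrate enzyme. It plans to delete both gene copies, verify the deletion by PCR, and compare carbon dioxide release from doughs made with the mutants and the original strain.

Sequence the mutants beside their immediate parent before measuring gas. At sites heterozygous in the parent, plot alternate reads over total reads. Stretches shifting from about 0.5 to 0 or 1 show loss of heterozygosity, which deletion PCR overlooks. Every recovered mutant can carry such loss across most of a chromosome, as occurs at KSR1 in SC5314-derived Candida albicans, so baking hybrids merit checking. Affected mutants, even in agreement, prove neither that the original strain can spare the enzyme nor that it affects rising. Base the dough comparison on otherwise sound mutants that retain parental heterozygosity.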